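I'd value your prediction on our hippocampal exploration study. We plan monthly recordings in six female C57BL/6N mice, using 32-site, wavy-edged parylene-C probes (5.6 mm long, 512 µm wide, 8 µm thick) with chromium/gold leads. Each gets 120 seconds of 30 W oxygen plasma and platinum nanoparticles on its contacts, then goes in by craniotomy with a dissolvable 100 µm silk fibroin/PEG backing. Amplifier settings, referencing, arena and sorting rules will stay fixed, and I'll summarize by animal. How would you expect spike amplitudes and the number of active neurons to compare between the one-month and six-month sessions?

A contact picks up sortable spikes mainly from neurons within roughly 50 to 100 µm, so amplitude and yield depend on healthy cells staying close. Your silk/PEG backing provides stiffness only for insertion. Once it has gone, an 8 µm film remains, and because bending stiffness scales with thickness cubed, that film flexes readily with the brain.

Could the probe's own scar progressively displace or kill those neurons? Inserting something half a millimetre wide will cause injury, and I'd expect a thin glial sheath. But that response peaks in the first couple of weeks and has largely settled by one month, so both of your sessions share it. A substantial further decline would need continuing irritation, and a major source of that, a stiff shank rubbing against moving tissue, is much reduced here. Parylene-C, gold and platinum are also well tolerated. I wouldn't expect scarring to drive this comparison.

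My prediction is that spike amplitudes and active neuron counts will be broadly similar at one and six months. As a rough guide, sorted spikes should be around 100 to a few hundred microvolts at both times. Individual sites will gain and lose units as the probe shifts slightly relative to the pyramidal layer, so these won't necessarily be the same neurons. Each mouse's median amplitude and unit count should fluctuate from month to month without a large, consistent fall.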